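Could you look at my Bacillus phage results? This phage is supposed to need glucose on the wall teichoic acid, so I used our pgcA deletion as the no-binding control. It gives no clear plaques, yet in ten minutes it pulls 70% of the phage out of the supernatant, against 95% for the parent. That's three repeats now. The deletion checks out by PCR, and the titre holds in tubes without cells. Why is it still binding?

Your pgcA deletion may not be a true no-binding control. It cuts the supply of glucose-1-phosphate but leaves the transferase intact, and a lack of clear plaques doesn't show that the receptor is gone. Assuming first-order adsorption, your mutant binds at about 40% of the parent's rate, which is a real but partial defect.

1. Some glucose may remain on the wall. PCR confirms the deletion, but other routes may partly replace the supply, and teichoic acid is so abundant that a small glucosylated fraction could still capture phage. Whether that happens in your strain needs checking. Compare concanavalin A binding with the parent, and try a defined medium without galactose or glycogen-like carbohydrates. In B. subtilis 168, a tagE deletion is the cleaner control because it removes the transferase itself. If tagE doesn't bind, residual glucose is the likely explanation. A gtaB deletion is another option, though it also acts on supply and shares pgcA's glycolipid and shape defects.
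2. The binding may be reversible, perhaps to the teichoic acid backbone or peptidoglycan. A supernatant assay counts anything that pellets with the cells, so needing glucose for infection doesn't guarantee zero binding. You can test this straight away. After ten minutes, spin one aliquot directly, and dilute another 100-fold into medium for five to ten minutes before spinning. If the missing phage reappear from the mutant but not the parent, the binding is reversible, and you should report irreversible adsorption instead.
3. The phage may use a second receptor. SPP1, for example, binds glucosylated teichoic acid reversibly and then the protein YueB irreversibly. Suspect this if binding survives dilution and persists in tagE. If by no clear plaques you mean turbid ones, look for slow infection by plating a dilution series and following the titre in liquid culture.

For the next run, compare parent, pgcA and tagE if available, at a multiplicity of about 0.01, sampling at 2, 5 and 10 minutes. Try a fivefold lower cell density too, since 95% is near the assay's ceiling. Include cell-free spent medium from the mutant, because your blank doesn't exclude inactivation by shed material. Accept a strain as your no-binding control only if its supernatant titre matches the cell-free tubes. If every mutant still binds, use an unrelated non-host bacterium to establish the background, and complement pgcA to confirm the plaque phenotype.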